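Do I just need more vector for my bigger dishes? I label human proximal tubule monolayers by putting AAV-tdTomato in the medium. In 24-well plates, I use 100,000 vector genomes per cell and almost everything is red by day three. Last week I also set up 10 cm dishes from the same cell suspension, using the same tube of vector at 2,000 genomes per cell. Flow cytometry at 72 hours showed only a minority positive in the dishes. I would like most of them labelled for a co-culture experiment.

Yes, raise the dose. Switching capsid, with AAV6 as first choice, matters when kidney cells stay largely negative despite about 100,000 genomes each. Your vector already labels almost all of these same cells at that dose, so its capsid suits them. The dishes received fifty times less per cell. Count a spare dish and add a volume in mL equal to cells × 100,000 ÷ titre in genomes per mL, keeping the medium depth similar. If stock is tight, try intermediate doses and use the lowest that gives enough healthy red cells.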